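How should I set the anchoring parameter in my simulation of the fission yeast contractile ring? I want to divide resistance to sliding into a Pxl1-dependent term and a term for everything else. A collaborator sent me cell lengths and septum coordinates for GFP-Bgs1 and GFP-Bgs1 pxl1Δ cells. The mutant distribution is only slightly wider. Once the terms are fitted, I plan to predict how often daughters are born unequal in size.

Normally you would fit both distributions and assign the difference to Pxl1, but that assumes the tag affects both strains equally. GFP-Bgs1 partially suppresses sliding and septation defects in pxl1Δ, while wild type is centered regardless. Your Pxl1 term would probably be too small, and you would predict too few unequal mutant daughters.

Ask for Calcofluor White images of both genotypes with and without the fusion. Convert positions to percent offsets using 100 × (L/2 − d)/L, with L the cell length and d the distance to the nearest tip. Fit to the untagged pair, expecting around three in ten mutant septa beyond 10%. For that fraction, subtract the untagged mutant-control gap from the tagged gap and calculate a confidence interval across replicates. A negative result indicates suppression. Avoid a borrowed correction factor, since the evidence covers just one construct.

If new images are unavailable, label the parameter as specific to GFP-Bgs1 and probably low, then explore larger values. Take similar care if you add Rng2, because the fusion reportedly also partly rescues a mutant lacking its IQ motifs.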